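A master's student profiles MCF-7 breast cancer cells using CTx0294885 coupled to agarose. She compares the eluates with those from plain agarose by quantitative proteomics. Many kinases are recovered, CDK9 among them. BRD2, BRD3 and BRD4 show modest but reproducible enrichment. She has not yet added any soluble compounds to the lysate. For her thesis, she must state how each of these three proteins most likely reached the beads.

Question 1. Does recovering CDK9 justify calling them kinase partners?

It does not, because this broad-spectrum resin binds CDK9 anyway. BRD2 and BRD3 also lack the C-terminal motif linking BRD4 to CDK9-cyclin T. Their enrichment suggests that the ligand occupies bromodomain pockets, which is possible without an evident acetyl-lysine mimic.

Question 2. What should the thesis say for now?

It should describe each as a "putative direct binder, probably through its bromodomains; indirect capture not excluded." Joint recovery of this trio recurs across dissimilar kinase ligands, including VI16743 and, more weakly, CTx0294885. A modest signal over plain agarose fits that pattern, although only enrichment supports the assignment for these ligands.

Question 3. Which experiment would distinguish the explanations?

She should add increasing amounts of free CTx0294885, a BET bromodomain inhibitor or a selective CDK9 inhibitor to separate aliquots. The first cannot decide, since it removes targets and passengers alike. Direct binders should be displaced by the BET inhibitor and survive removal of CDK9. Passengers should decline along with CDK9 in the kinase-selective series.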